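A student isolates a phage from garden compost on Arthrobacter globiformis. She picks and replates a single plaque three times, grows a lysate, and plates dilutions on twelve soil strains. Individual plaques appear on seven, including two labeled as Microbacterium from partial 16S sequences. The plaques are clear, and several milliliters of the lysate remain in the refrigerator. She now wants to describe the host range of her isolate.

Writing that one phage infects all seven strains could credit it with another phage's hosts. Three rounds of plaque purification can leave two unrelated phages together, and such a stock plaques wherever either member can grow. How often this happens is not well established, so the host range belongs to the lysate until its purity has been checked independently.

1. Sequence the same lysate that went onto the plates. Assemble the reads de novo and inspect every well-covered contig, since keeping only the largest could discard a second genome. Examine reads across suspicious regions to exclude misassembly, and look for mixed bases, which can reveal close relatives collapsed into one contig.

2. Measure capsids and tails on many intact particles by electron microscopy. Look for separate size groups before averaging. Include the whole tail, because contracted sheaths can make one phage resemble two.

3. If there are two genomes and two particle types, find each tape measure gene. Its length is roughly proportional to tail length, so the right pairing gives tail A / tail B ≈ gene A / gene B. This match is provisional and requires a tail difference well beyond the measurement scatter. It cannot resolve tailless phages or similar tails.

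4. Pick plaques from all seven strains and identify them by genome-specific PCR, with uninfected lawn as a control.

5. If the stock is mixed, try separating its members on different hosts, then verify and retest each. Revisit any conclusion about lysogeny, which a lytic companion could mask.

6. Confirm the host identities before claiming infection across genera, because a partial 16S sequence can match several.

One genome, one particle type and matching plaques across hosts support a single-phage claim, although rare contaminants can escape detection. Without that evidence, the student should report that her plaque-purified lysate formed plaques on seven strains and that its purity was not independently confirmed.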